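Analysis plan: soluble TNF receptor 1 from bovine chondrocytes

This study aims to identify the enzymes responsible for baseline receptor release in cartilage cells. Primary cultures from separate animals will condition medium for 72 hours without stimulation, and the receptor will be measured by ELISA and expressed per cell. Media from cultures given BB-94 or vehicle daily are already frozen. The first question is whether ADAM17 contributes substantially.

The primary endpoint will be 1 − (knockdown ÷ non-targeting control) for each of two stable ADAM17 shRNAs, with depletion confirmed as collection begins and ends. Reduction by both will establish a contribution. Exclusion will require strong depletion, unchanged release and a confidence interval ruling out a meaningful decrease. Separate overexpression of TIMP-1, TIMP-2 and TIMP-3 will count as supportive if only TIMP-3 inhibits in viable cultures.

The BB-94 samples cannot justify exclusion, because prolonged, ADAM17-dependent release can withstand daily dosing. Whether that happens in chondrocytes is uncertain, so knockdown will proceed regardless.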